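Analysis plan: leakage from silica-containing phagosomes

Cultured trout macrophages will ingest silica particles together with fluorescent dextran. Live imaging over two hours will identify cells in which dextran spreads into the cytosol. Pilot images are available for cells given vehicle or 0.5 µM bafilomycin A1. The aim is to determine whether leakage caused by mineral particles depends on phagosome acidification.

Leakage under bafilomycin arises at whatever pH the inhibited phagosomes reach, which may still be mildly acidic. Unchanged leakage alone will therefore support only "strong acidification is not required".

Because evidence across laboratories is inconsistent, we will follow matched pHrodo particles throughout imaging and calculate the residual response as (drug − start)/(vehicle − start). A parallel arm will receive ammonium chloride throughout, at the lowest concentration that flattens this signal, with dextran detection checked.

Independence, within detection limits, will require leakage under both treatments and calibrated confirmation of neutrality. Inhibition by the base alone will be considered suggestive, since it also swells compartments.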